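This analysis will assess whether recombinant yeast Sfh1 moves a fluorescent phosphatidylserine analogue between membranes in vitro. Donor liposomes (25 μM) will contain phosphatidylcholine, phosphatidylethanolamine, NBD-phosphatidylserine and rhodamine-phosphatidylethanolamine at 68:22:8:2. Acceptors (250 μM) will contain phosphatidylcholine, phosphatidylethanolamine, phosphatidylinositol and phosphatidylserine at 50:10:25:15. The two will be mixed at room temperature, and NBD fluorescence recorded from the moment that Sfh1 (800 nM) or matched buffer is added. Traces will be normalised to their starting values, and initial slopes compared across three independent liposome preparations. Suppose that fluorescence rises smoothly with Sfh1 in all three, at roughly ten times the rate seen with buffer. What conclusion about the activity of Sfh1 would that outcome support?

An NBD-phosphatidylserine molecule begins in a donor membrane, quenched by nearby rhodamine. It brightens when it leaves that neighbourhood, and the tenfold excess of acceptors makes an acceptor its likeliest destination. Spontaneous escape also occurs, but the buffer trace measures that contribution.

Fusion could dilute the quencher without any transport. However, the donors are mostly phosphatidylcholine, both populations carry negative charge and repel each other, and no calcium or other fusogen is specified. Sfh1 is a soluble Sec14-family protein present at roughly one molecule per 340 lipids. It would have to be an effective fusogen to produce a tenfold acceleration, and nothing here suggests that it is.

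The probe could also brighten by entering Sfh1 and staying there. This deserves a calculation, since 800 nM protein is comparable to the roughly 1 μM probe in the donor outer leaflets. Yet Sfh1 repeatedly encounters membranes in which unlabelled lipids outnumber the probe by more than a hundred to one, including its ligands phosphatidylcholine and phosphatidylinositol. Retaining much of the probe would require a strong preference for it, so exchange and release into acceptors are more likely. A run without acceptors would show how much extraction alone contributes.

The outcome would support the conclusion that Sfh1 transfers NBD-phosphatidylserine between membranes in vitro, giving an initial signal roughly ten times the spontaneous rate under these conditions. That figure applies to the fluorescent analogue, and does not establish the rate for natural phosphatidylserine or transport in cells.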